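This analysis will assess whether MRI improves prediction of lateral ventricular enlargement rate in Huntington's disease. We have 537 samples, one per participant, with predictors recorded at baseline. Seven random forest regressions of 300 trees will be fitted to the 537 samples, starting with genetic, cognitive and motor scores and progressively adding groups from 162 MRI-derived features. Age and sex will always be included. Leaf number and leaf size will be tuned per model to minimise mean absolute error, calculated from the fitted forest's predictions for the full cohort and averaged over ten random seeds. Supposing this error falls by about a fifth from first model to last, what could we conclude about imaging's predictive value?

A random forest grows each tree on a bootstrap sample, so each participant helps to build about 63% of the trees, or roughly 190 of our 300. When the forest predicts that same participant, those trees return leaf averages that include the participant's own enlargement rate. Error calculated on the full cohort is therefore training error, and partly measures how well the forest remembers the outcomes.

Could that affect the comparison, given that all seven models are scored alike? It could, because they do not have equal opportunity to overfit. Adding up to 162 imaging features supplies many more candidate splits, some of which will fit noise among 537 people by chance. Tuning against the same error favours more and smaller leaves, which rewards memorisation. Averaging over ten seeds reduces random variation between fits but leaves this bias intact.

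A fall of about a fifth would therefore not establish that imaging improves prediction. MRI may well carry useful information, but real signal, closer fitting of noise or a mixture could produce that fall, and this analysis cannot separate them.

We will instead use nested cross-validation, with the same outer folds for all seven models. Leaf number, leaf size and any feature selection will be chosen within the training portion of each fold, and mean absolute error will be calculated only on held-out participants. The main result will be the paired difference in error between the first and last models, with an uncertainty interval. As a check, we will repeat the procedure with the MRI features shuffled together across participants.

If held-out error falls clearly with real MRI features and not with shuffled ones, we will conclude that imaging adds predictive value beyond age, sex and the genetic, cognitive and motor scores in this population. The held-out reduction will be the figure we report.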